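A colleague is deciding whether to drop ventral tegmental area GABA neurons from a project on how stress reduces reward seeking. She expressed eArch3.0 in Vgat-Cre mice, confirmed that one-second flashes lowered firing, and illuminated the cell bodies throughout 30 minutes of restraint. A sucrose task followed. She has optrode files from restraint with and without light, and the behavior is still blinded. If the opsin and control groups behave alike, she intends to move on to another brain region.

Most people would unblind the sucrose scores and treat a lack of difference as grounds to move on. That assumes the neurons stayed suppressed, which neither the flashes nor Arch's reputation for strong currents can establish. In this population, eArch3.0 can start losing its grip within the first minute, leaving nearly all of the restraint weakly inhibited.

She should open the optrode files first. For each responsive unit, she should compute 100 × illuminated firing / unilluminated firing, taking both from restraint because stress itself shifts the rate. Bins should span seconds during the opening minute and minutes thereafter, since an overall mean hides fading. She should compare each bin with 100% by Bonferroni-corrected one-sample tests and see whether late suppression matches early suppression.

If activity climbs back toward 100%, similar behavior cannot justify dropping these cells. She should repeat with eNpHR3.0 at about 10 mW, which can remain effective for the full half hour. Support for that choice is modest and varies among labs, so it needs the same check. She should also record after light offset, when rebound could affect the sucrose task.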